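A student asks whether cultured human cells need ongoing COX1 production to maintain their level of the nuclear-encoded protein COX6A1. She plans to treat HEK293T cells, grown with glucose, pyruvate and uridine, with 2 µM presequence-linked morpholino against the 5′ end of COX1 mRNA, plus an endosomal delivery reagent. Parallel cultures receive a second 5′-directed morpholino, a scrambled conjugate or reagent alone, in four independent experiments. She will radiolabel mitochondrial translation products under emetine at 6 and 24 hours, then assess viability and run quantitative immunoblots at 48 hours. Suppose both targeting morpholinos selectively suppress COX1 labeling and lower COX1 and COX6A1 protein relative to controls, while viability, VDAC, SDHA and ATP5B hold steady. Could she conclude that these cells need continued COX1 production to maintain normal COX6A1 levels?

To act as intended, the morpholino must escape an endosome, reach a mitochondrion and cross both membranes before meeting its message. Delivery is therefore a reasonable first doubt. Here, though, selective loss of COX1 labeling at 6 and 24 hours directly shows the intended effect on synthesis. Agreement between two targeting sequences makes an accidental target unlikely, while the scrambled conjugate and reagent controls account for the delivery chemistry.

A presequence could also congest the import machinery, keeping nuclear-encoded COX6A1 out of mitochondria regardless of COX1. The scrambled conjugate should impose the same burden, however. Steady SDHA and ATP5B offer some further reassurance, although long-lived proteins can conceal a mild import defect, and steady VDAC argues against wholesale loss of mitochondria. Emetine would itself stop COX6A1 synthesis, but it belongs to the terminal labeling assays, so the cells blotted at 48 hours would not encounter it.

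Over those two days, the cells keep growing while their supply of new COX1 dwindles. Existing complex IV is diluted by division and turnover, and newly imported COX6A1 finds fewer assembling complexes to join, making degradation a plausible fate. Respiration may decline, but glucose supports glycolysis, pyruvate helps regenerate NAD+, and uridine bypasses the respiratory requirement of pyrimidine synthesis. Together with unchanged viability, this makes starvation or cell death a poor explanation for the selective loss.

The experiment does not distinguish degradation of unassembled COX6A1 from reduced synthesis or import downstream of the complex IV defect. Her claim does not require that distinction, because each route would still make normal COX6A1 abundance depend on COX1 production.

Given the supposed results, she could conclude that these HEK293T cells need continued COX1 production to maintain normal COX6A1 levels under these culture conditions. I am fairly confident in that reading, since the risk of a shared off-target effect or general toxicity appears small, and she should go ahead as planned.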